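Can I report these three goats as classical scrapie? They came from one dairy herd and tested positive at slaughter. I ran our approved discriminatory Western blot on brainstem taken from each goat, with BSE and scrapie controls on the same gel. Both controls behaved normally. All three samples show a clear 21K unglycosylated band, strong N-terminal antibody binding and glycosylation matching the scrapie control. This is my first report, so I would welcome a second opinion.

Best answer: These bands arise when proteinase K trims PrPSc, whose shape depends on both strain and host. After passage into rodents, even goat BSE can give 21K in some recipients, and lines with identical PrP can disagree. Typing then needs individual blots and a check for lower transmission efficiency in ovine VRQ mice than in both ARQ and bovine PrP mice. Your samples came straight from the goats, so no recipient has altered the pattern. With valid controls and agreeing markers, report classical scrapie under your usual protocol.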